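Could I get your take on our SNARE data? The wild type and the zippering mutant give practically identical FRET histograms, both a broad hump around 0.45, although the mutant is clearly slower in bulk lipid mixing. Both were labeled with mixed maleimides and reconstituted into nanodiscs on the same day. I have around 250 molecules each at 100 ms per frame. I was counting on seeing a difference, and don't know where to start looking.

My best bet is that both proteins spend most of their time in the same state in your assay. A zippering mutant can slow fusion yet reach the same final structure, especially if the complex sits in one nanodisc with no opposing membrane to resist it. A histogram can miss that kinetic difference entirely.

Start with the traces you have, because the broad hump could also be hiding a difference. Mixed maleimides give you donor-donor and acceptor-acceptor molecules, and discs can carry several proteins. Keep only traces with one donor and one acceptor, each bleaching in a single step, cut them before bleaching, and correct for leakage and gamma. Then compare the spread of the molecules' means with the spread within each trace.

If molecules sit at different steady levels, suspect mixed assemblies or the two possible dye orientations. Preassemble and purify the complex, use a large excess of empty discs, and label separate subunits with one dye each if you can. If traces show anticorrelated switching, compare dwell times, since rates can differ while occupancies match. If they all hover near 0.45, you may be averaging fast motion. Try 10 to 20 ms frames with more laser power, or confocal bursts, although zippering can outrun both.

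Next, check where the dyes sit relative to the mutation. An N-terminal pair can be blind to a C-terminal defect, so you may need labels near the last few layers. A useful control is the fully assembled soluble complex with the same labels. For dyes on adjacent positions it should give a narrow, high peak, and another broad 0.45 would point to labeling or analysis.

If those checks pass, build a trans complex between two discs, or add the partner SNARE during imaging and time the assembly. The fallback is a single-vesicle assay that separates docking from fusion. I wouldn't collect more of the same yet, as 250 molecules should reveal a large shift.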